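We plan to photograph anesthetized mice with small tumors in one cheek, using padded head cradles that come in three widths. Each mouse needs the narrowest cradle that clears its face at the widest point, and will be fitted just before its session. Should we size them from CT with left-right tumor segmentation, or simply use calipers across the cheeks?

Best answer: An outside measurement lumps together everything beneath it, which becomes misleading once you attribute the whole to a small part. With cheek tumors, calipers include muscle, and a calculated 100 mm³ may contain almost no tumor. That matters when enrolling by burden or calculating fold-change.

Your reading will include normal tissue too, but the cradle has to accommodate that tissue. A face of a given width needs the same clearance whether the tumor makes up much of it or none.

Use the calipers. Close them gently across the widest point without squeezing, record the width in millimeters, and choose the smallest cradle that clears it.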